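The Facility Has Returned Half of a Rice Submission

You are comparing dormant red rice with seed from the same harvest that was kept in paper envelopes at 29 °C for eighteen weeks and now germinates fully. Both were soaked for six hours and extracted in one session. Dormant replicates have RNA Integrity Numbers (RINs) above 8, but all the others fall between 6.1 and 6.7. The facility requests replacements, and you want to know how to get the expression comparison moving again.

The likely cause is the storage treatment, which can take roughly two units off RIN without reducing germination. Neither fresh extractions nor a longer soak is likely to close the gap.

Ask the facility to proceed at about 6, using the same degradation-tolerant library protocol for both groups. Report RIN as confounded with dormancy, and avoid automatically adding it as a covariate, which can cancel the effect you are seeking. Investigate your technique if dormant controls also deteriorate, replicates scatter widely or scores sink well below 6.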